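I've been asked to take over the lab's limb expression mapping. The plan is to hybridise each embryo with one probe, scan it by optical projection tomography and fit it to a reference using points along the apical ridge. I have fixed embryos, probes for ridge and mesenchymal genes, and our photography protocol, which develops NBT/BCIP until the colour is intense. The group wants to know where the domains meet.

Above all, I need to switch the strong ridge probes to a peroxidase-linked antibody and fluorescent tyramide, with no glutaraldehyde in those embryos. Our photography protocol would black out the ridge's autofluorescence just where I need landmarks. My instinct says that marking beneath a hidden ridge would shift its signal outward, leaving a space. In fact, I should expect it to sink into the mesenchyme and mimic coexpression.

For the remaining probes, I'll scan several development times and keep one that preserves the anatomy. My unstained references must match in stage, and they get 4% paraformaldehyde plus 0.2% glutaraldehyde.

I'll build each thin-plate spline from ridge, flank junction and proportional axis points, verify the anatomical match, and only then transform the signal. Unfamiliar patterns need about four embryos or more, though pooling won't cure a shared bias.

The case for tyramide is only qualitative, so I'll gauge my own error from the overlap between a ridge-only and a mesenchyme-only marker. Even good maps won't settle which touching layer expresses a gene. For that, I'll cut sections.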